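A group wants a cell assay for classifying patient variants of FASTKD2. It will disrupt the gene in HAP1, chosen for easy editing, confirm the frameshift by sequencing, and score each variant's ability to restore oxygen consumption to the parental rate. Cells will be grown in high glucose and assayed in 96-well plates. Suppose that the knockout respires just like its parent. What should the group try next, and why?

Model answer. The assay defines normal function by an unedited cell whose expression of the gene has never been measured. An intact gene need not be an active one. If it is silent, the reference and the knockout are functionally alike, and there is no difference for a rescue to close.

Here the parental rate might itself be the rate without FASTKD2. The group could wrongly decide that respiration doesn't depend on the protein, or pass an inactive variant as normal because it matches the parent.

HAP1 stocks can indeed lack detectable FASTKD2, for unknown reasons, though some laboratories' cells appear to express it. Before adjusting the medium, the group should therefore examine its own parent for FASTKD2 and the five paralogs by RT-PCR and immunoblot. It should include 143B as an expressing control, and blot enriched mitochondria as well as lysate, with a mitochondrial loading control.

If FASTKD2 is absent, the group can rebuild the assay in an expressing line. Alternatively, it can compare normal FASTKD2 with empty vector in HAP1 and, if they differ, score variants between those two. If FASTKD2 is present, it should remeasure the relatives in the knockout, looking for decreases and for increases that might mask a defect, and test whether rescue returns them to parental levels.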